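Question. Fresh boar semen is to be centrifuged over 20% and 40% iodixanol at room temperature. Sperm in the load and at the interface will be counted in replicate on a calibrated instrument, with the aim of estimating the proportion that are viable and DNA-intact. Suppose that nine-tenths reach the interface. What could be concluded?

Model answer. Counting error is the obvious objection, but calibration and replication address it. The weakness is that identity is inferred from location alone. Whatever shares that location gets added to the expected total. On brain blots, for example, a band that may come from tau protein can be mistaken for an amyloid assembly of almost equal size.

Any damaged sperm at this interface would similarly inflate the estimate, so we can conclude only that nine-tenths band between the two densities.

In stallions, dead and fragmented sperm do float on 40%. It provides only a cushion, and intact cells are obtained by loading at 30% (1.163 g/ml) between 40% and 20% and collecting the 20%/30% interface. Boars may behave similarly, but need their own calibration. Find where passage through single 20–60% layers first levels off, and use that as the cushion. Then subdivide the range above it with lighter layers, measuring viability and fragmentation in each band before calling any healthy.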